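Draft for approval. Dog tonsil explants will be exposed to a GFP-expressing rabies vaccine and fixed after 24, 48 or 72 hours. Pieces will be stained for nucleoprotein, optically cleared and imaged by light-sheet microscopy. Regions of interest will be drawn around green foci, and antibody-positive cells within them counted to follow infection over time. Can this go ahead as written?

Comments. Although the count uses one marker, a different marker chooses where counting happens. A measurement inherits the blind spots of its selection step, and if those widen with time, they bend the time course.

Here, a focus that had lost its green would never be outlined, so later explants could appear to be resolving their infection. In vaccinated foxes, tonsil GFP matches nucleoprotein at one day but is absent from some strongly stained cells thereafter, probably because the reporter is lost sooner. Whether dog explants behave this way needs checking, which these revisions allow without risking the count:

1. Compare 24-hour tissue before and after clearing to verify that GFP survives processing.
2. Draw regions from the nucleoprotein channel with the green display turned off.
3. Call a nucleated cell infected when its cytoplasmic nucleoprotein exceeds unexposed and secondary-only controls, whatever its GFP level.
4. Measure GFP afterward, and plot both densities and the non-green fraction at each time. If that fraction rises, requiring GFP would undercount later samples, so base the time course on nucleoprotein.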